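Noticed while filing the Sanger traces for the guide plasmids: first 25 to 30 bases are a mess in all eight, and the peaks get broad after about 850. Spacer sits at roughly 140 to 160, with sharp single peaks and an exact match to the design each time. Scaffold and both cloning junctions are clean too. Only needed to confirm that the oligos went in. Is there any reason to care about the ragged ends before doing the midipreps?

No, go ahead with the midipreps. Both ragged ends are normal for Sanger sequencing. The first few dozen bases are messy because very short fragments separate poorly in the capillary, and the peaks broaden after 800 or so because long fragments differing by one base become hard to resolve. Seeing the same pattern in all eight is what you'd expect from good runs.

Your spacer sits in the best part of the read. Sharp single peaks, an exact match, and a clean scaffold and junctions show that the right oligos went in once and in the right orientation, so there is no need to resequence or read the other strand.

Grow each midiprep from the same clone that you sequenced, and save a glycerol stock from the culture before you spin it down. File the original traces untrimmed, and if the ends show up as mismatches in an alignment, just trim them in your working copy.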